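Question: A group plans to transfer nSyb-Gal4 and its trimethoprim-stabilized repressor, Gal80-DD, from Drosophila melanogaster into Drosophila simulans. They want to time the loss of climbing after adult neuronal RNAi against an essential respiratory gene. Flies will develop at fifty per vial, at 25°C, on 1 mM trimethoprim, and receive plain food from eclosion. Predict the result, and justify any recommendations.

Model answer: The design takes a disabling measure to be complete without measuring it. Such measures often spare some activity, whose consequences are then assigned to the wrong cause. For instance, a supposedly uncleavable mutant of the protein GDF15 still yields mature-sized product in one cell line, possibly through a backup site, so effects can be wrongly ascribed to its precursor.

Here, spared Gal4 activity would cause knockdown in immature neurons. Climbing would be poor unexpectedly soon, and the adult requirement would be overstated.

In melanogaster, repression by trimethoprim and Gal80-DD is only partial at 25°C, and flies can eclose impaired. The same should be suspected in simulans, but needs testing. The group should start with 1 mM trimethoprim at 18°C through pupation, followed by plain food at 25°C. They should score the knockdown's mitochondrial phenotype in larvae at both temperatures, with and without drug, and require day-1 climbing to match control RNAi. Neither reporter silence nor successful eclosion can replace those checks.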